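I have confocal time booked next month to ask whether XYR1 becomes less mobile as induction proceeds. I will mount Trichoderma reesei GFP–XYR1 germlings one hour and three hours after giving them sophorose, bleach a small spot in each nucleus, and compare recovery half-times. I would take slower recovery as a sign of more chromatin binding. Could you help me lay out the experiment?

A recovery curve arises as unbleached fluorescent molecules move into the bleached spot, and every molecule with a working GFP contributes. Free GFP generally moves faster than a DNA-binding fusion, so a changing mixture could alter your half-time with no change in XYR1 binding.

Your two times span just such a change on blots. In non-denaturing extracts, the full-length GFP–XYR1 band fades while GFP-sized bands grow, even though nuclei are by report strongly fluorescent. Cells probably degrade XYR1 and leave GFP in the nucleus, but the pieces could equally be products of extraction or of vacuoles. I would proceed as follows.

1. At each time, take germlings for bleaching and harvest from the same flask. Keep the spot size and acquisition settings constant, and correct for fading during imaging.
2. Put half of the harvest directly into TCA. Snap-freeze the remainder for your standard extraction. This comparison matters most, because it keeps you from rejecting good curves over damage done in the tube.
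3. Load 20 µg of total protein from each preparation on one gel, chosen to resolve the fusion from GFP at 27 kDa, and blot with anti-GFP.
4. Add an untagged strain, a stable fusion, and 0.35 µg of total protein from a strain making only GFP from a strong constitutive promoter. An intact stable fusion argues against general proteolysis but does not clear your extraction of breaking XYR1.
5. Read the TCA lanes before interpreting the half-times.

If those lanes are mainly intact at both times, compare the curves as XYR1 mobility, and drop the standard extraction if it adds fragments. If they show abundant fragments, use their full-length band for whole-cell XYR1 levels. In that case, report the half-times as GFP mobility and leave out the claim about chromatin binding.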